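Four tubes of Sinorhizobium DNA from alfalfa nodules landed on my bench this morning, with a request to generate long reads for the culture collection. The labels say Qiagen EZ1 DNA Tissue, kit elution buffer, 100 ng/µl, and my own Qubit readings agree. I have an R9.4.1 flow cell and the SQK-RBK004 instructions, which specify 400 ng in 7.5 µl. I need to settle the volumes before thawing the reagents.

Simple division says 4 µl, but I also have to consider what the DNA is dissolved in. EZ1 eluate reportedly suppresses rapid library preparation once it exceeds 2 µl, possibly owing to sodium azide, so extra DNA could mean fewer reads. I will stop at 2 µl and add 5.5 µl of water. The resulting 200 ng is half the target, yet comfortably above the 125 ng or so that can close a chromosome. Dilution alone should do. Support for the limit is slim, so one isolate also gets a separately barcoded 4 µl reaction.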